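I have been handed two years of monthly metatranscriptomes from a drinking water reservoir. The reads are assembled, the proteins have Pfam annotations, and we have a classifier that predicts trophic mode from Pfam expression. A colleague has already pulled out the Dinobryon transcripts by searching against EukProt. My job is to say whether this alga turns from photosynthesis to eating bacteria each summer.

My bin holds only what resembles EukProt, so reference gaps will look like silent genes. That could create or erase a summer switch, and varying cutoffs or read depth won't expose it. I'll bin again with PhyloDB, checking that it covers my species from different source transcriptomes, and keep the settings and classifier identical. Then I'll compare monthly calls with each bin's summed photosynthesis and digestion expression. I'll report a predicted switch only if both databases show it and the pathways fit. Otherwise it stays unresolved. Confirmation would take feeding measurements.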